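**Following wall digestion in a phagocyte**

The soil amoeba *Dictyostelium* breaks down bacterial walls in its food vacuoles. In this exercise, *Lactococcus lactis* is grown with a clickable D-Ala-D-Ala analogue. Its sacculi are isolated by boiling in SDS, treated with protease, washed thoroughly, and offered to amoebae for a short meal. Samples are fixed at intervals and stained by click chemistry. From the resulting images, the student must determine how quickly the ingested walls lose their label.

First decide whether anything can add label during the chase. In general, wall label obeys dL/dt = I − kL, with incorporation I and loss constant k. Living intracellular bacteria may go on using probe retained after washing, even amid excess unlabeled dipeptide, so that a flat signal conceals rapid turnover. Such systems call for a reversible block of incorporation, followed by release to see whether label returns.

Here the amoebae have eaten purified sacculi. These contain no cytoplasm, precursor pool or working enzymes, and the amoebae make no peptidoglycan. Incorporation is therefore zero, and an ordinary chase measures loss directly.

1. End the meal by washing away uneaten sacculi, so that continued uptake does not distort the curve. Define this moment as time zero.
2. Fix replicate samples immediately, at short intervals through the first hour, and then hourly until the signal levels off.
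3. Stain all samples together. Include amoebae fed unlabeled sacculi to establish the background.
4. Image with constant settings and without saturated pixels. Sum the background-subtracted fluorescence of internal particles in each amoeba, and average over all amoebae, including those that have become dark.
5. Count the amoebae at each time to check for detachment. If they have multiplied appreciably, multiply the mean signal by the fold increase in cell number.
6. Fit L(t) = A·exp(−kt) + C, where A is the removable signal and C is the persistent remainder. Inspect the residuals, since phagosome maturation may introduce an initial lag.
7. Calculate the half-life of the removable fraction as ln(2)/k, and estimate its uncertainty from independent feedings.

Report the value as loss of label from ingested sacculi. The tag sits on the stem peptide, so its disappearance need not mean that the glycan has been fully digested. A flat curve in this exercise can be accepted as persistence of the original label.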